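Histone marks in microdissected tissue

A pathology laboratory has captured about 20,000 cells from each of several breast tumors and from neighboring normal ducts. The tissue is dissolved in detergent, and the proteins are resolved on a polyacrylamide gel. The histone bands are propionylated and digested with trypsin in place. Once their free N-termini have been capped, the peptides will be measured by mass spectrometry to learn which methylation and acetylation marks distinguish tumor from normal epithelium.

The usual choice is to borrow the in-solution capping reaction, 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes, but this leaves an appreciable share of gel-derived peptides uncapped. The labeled peaks shrink, and minor marks may fall below detection. Waiting longer is not an established remedy by itself.

Raise both concentration and time. Recover the peptides with 50% and then 100% acetonitrile, without formic acid, and reduce the volume below 3 µl. Make up to 9 µl with water and add 1 µl of 1 M triethylammonium bicarbonate. In a fume hood, give this 10 µl sample **3 µl of fresh 5% (v/v) PIC in acetonitrile, then hold it at 37 °C for 90 minutes**. Acidify, dilute, and desalt.

The recipe has a narrow evidence base, so confirm it by inspecting labeled and unlabeled peaks from expendable tissue prepared identically. Nor can it replace missing material. Although 20,000 cells suffice for many common marks, full coverage of the peptide bearing H3K27 and H3K36 takes roughly 100,000.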